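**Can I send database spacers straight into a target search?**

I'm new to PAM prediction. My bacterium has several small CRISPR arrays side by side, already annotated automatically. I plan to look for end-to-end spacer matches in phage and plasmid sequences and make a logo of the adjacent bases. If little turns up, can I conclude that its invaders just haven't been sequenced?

**Best answer**

That conclusion could write off targets that are sitting in your search database. An annotator can stop the repeat early and attach the remaining eight or so bases to every spacer. Targets needn't match those bases, so end-to-end matching can reject them. If the addition faces the PAM, your logo also looks in the wrong place. A local aligner may clip it and save both hit and motif, but don't depend on that.

The confirmed example is a cluster of short type I-B arrays from Leptospira interrogans serovar Lai in CRISPRCasdb. How widespread it is remains open, so inspect yours even if the arrays agree.

Take the unique spacers of one repeat family, point them the same way, and view them left-justified and right-justified. Try both strands of your repeat against a characterized relative too.

Varied ends and a complete repeat need no edit. A terminal block on nearly every spacer should go back to the repeat. That advice rests on restoring the repeat, not on a search benchmark. Move each block, extend the leftover outer repeat equally, and run your search and flank extraction from the corrected ends.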